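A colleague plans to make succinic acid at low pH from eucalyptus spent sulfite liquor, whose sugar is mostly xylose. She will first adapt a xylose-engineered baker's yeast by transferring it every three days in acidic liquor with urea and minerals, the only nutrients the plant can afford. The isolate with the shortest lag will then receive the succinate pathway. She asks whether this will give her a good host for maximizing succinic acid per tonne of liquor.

Her yield depends on the host consuming xylose, and this plan could lose most of it. Such yeast, evolved in acidic sulfite liquor on urea and minerals, becomes tolerant but levels off at low density. Even an isolate that starts promptly can take the hexoses and acetate and barely touch the xylose. A later dose of yeast extract does not correct that. Evolution with extract to high density does produce some lines that use xylose on returning to the cheap recipe.

I would revise the work as follows.

1. Start several independent lines in liquor containing 10 g/L yeast extract. Several are needed because some will do badly once the extract is withdrawn. The plant's recipe need not change.
2. Replace the three-day timetable with transfer at an OD600 of roughly 20 or higher. Adopt this together with the extract, as the benefit could owe as much to the density as to the nutrients.
3. Begin at 10–20% liquor and work toward 90%, advancing when lag and yield cease to improve. Supply an extra 20 g/L xylose below 30% liquor, and 10 g/L from 30% to 50%.
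4. Grow isolates from every line in 80% liquor with urea and minerals, and compare final densities as well as lags. Good xylose users take longer to start on this recipe than with extract, and choosing on lag alone could discard them.
5. Measure the finalists' xylose consumption in the liquor, with the plant's nutrients and at the pH intended for succinic acid production. Clean xylose medium cannot substitute, since isolates that leave the sugar in liquor still grow on it there.

The first two changes matter most, and they have to be in place during the evolution. She should make them now and put the succinate pathway into the isolate that performs best in step 5.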